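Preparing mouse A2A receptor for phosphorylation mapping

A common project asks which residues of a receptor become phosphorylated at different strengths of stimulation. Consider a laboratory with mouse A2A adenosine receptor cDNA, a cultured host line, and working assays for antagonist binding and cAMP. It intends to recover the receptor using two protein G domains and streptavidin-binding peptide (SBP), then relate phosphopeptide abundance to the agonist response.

Begin with the cassette on the N-terminus. After the promoter, Kozak sequence and start codon, encode both protein G domains, a TEV site, SBP and the entire receptor. This arrangement permits IgG capture, TEV release, streptavidin capture and biotin elution.

The receptor's shape suggests the opposite choice, but tail length is a poor guide to tag tolerance. Human A2A in HEK293 cells needs roughly twenty times more agonist for a half-maximal cAMP response when its long tail carries this cassette, although antagonist affinity stays normal. Its short N-terminus has no signal peptide, yet carries the cassette with wild-type signalling.

The evidence extends only to that receptor and host, so confirm the mouse construct. Isolate about three stable clones, determine Kd and Bmax by antagonist saturation binding, and select untagged controls with similar expression. Record complete CGS21680 curves and divide the tagged EC50 by the untagged EC50. Proceed if the ratio is within clonal variation of one and the maxima agree. Normal cAMP responses do not prove normal phosphorylation, so verify important sites independently.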